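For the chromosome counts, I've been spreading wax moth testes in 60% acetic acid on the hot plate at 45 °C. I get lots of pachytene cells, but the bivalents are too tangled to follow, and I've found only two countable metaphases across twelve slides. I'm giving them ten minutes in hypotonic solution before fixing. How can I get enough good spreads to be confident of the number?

Your best gain will probably come from changing the age of the larvae. Plenty of pachytene with almost no metaphase suggests that the testes are a little young. Try a few animals each from the middle of the last instar, the spinning stage and the prepupa, check one slide from each under phase contrast, and concentrate on the best stage. Metaphase I is the easiest to count, with compact bivalents and whole cysts dividing together.

For mitotic counts, use younger testes or wing discs from last-instar larvae. If divisions are scarce, inject a few microlitres of 0.05% colchicine two to three hours before dissection. Wing discs also let you count females.

Ten minutes of hypotonic treatment is reasonable, so try 15 to 20 minutes in 75 mM KCl only if the metaphases are crowded. Fix for about 15 minutes in fresh Carnoy's, tease the tissue thoroughly in 10 µl of 60% acetic acid, and keep the drop moving at 45 °C. Tangled pachytenes are normal with this many chromosomes, so I wouldn't try to count them.

Aim for 20 to 30 clear plates from at least five animals and take the mode, expecting 30 bivalents if this is Galleria mellonella. Avoid older pupae, where the irregular divisions that produce apyrene sperm give misleading counts.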